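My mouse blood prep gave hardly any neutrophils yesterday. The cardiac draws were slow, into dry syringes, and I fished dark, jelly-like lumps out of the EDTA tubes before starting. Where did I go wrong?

Your blood almost certainly clotted. Those lumps were clots, which trap leukocytes, so many of your neutrophils left with them. A slow draw into a dry syringe lets coagulation start before the blood meets the EDTA, which cannot reverse it. Activated platelets also stick to the remaining neutrophils, causing further losses.

Next time, put the anticoagulant in the syringe. Load a 1 mL syringe with about 50 µL of 100 mM EDTA, wetting the needle and hub, for roughly 5 to 10 mM in a typical draw. Use a fresh 23 to 25 gauge needle for each mouse and bleed under deep terminal anaesthesia while the heart is still beating, as your approved protocol allows.

Pull gently, because strong suction collapses the ventricle. If flow stops, rotate or withdraw the needle slightly. Aim for 0.7 to 1 mL within about a minute, then remove the needle, expel gently into a tube and invert eight to ten times straight away. If cardiac draws remain slow, ask someone to show you collection from the vena cava, where you can see the vessel.

Keep each mouse's blood separate until you've checked it by tilting the tube, and leave out any that has clotted. Start the prep within about half an hour. I wouldn't trust functional results from yesterday's cells, since they may have been activated.

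Save 20 µL of whole blood for a starting count, expecting very roughly 0.5 to 1 million neutrophils per mL. If clot-free blood still yields poorly, counts after lysis and enrichment will show which step is losing them.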